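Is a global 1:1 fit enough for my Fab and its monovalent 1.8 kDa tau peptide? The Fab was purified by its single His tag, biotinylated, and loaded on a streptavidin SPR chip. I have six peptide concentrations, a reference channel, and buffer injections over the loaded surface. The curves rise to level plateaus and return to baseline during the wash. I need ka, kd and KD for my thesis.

Yes, it is. The case that needs different handling arises when a Fab hangs from an anti-His surface by one tag. There, antigen binding can apparently dislodge some Fab, and buffer blanks cannot reproduce the loss. Because a Fab far outweighs a peptide, the curves can sag and finish below zero.

Your Fab is held by biotin and streptavidin, and its His tag served only for purification. Your level plateaus and return to baseline agree with a stable attachment, so there is no reason to trim curves or add a floating dissociation baseline.

Subtract the reference channel and then the buffer injections. Fit both phases at all six concentrations together to dR/dt = ka × C × (Rmax − R) − kd × R, with C set to zero during the wash. Share ka, kd and Rmax across the curves, and calculate KD = kd/ka.

Check that the residuals scatter evenly and that Rmax is plausible for your Fab loading. In your thesis, state that the constants describe a biotinylated Fab on streptavidin.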